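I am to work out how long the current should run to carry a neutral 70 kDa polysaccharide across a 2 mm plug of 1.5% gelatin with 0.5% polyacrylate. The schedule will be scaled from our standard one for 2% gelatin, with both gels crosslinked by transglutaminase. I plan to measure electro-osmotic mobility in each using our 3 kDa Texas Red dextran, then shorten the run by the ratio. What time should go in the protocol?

Apparent mobility in these gels depends on the size of the molecule being followed. A 70 kDa dextran can be expected to travel at about half the speed of a 3 kDa one in gelatin, yet about 1.5 times its speed in the blend. My planned ratio could therefore be threefold too low, and my run about three times longer than needed.

So I need 70 kDa dextran, checked for residual charge and run in our delivery medium. I will follow its front for equal periods with the field on and off, in at least three channels per gel. Mobility is μ = (v_on − v_off)/E, where E = IR/L for current I, measured gel resistance R and channel length L. At equal field, and with drift dominating transport, t_blend = t_gelatin × μ_gelatin/μ_blend.

Labs get differing results on this size effect, so I will run the 3 kDa dye alongside to check it in our gels instead of just dividing by three. The time in the protocol will come from the 70 kDa ratio.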